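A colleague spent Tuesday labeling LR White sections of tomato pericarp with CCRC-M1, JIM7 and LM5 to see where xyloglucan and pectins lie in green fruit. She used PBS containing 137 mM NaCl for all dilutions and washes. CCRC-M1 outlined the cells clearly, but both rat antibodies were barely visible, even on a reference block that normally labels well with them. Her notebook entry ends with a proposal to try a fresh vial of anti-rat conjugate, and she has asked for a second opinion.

Replacing the secondary is most people's first move, and here it is the right one. The same pattern can arise when LM and JIM antibodies go through a CCRC buffer containing 500 mM NaCl, in which case washes and secondary dilution at 100 mM should be tested first. Her PBS contained only 137 mM, so that explanation does not apply. She should keep her buffer and compare old and fresh conjugate on adjacent reference sections at equal exposure, with no-primary controls. If both remain dim, she should check the primaries next.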